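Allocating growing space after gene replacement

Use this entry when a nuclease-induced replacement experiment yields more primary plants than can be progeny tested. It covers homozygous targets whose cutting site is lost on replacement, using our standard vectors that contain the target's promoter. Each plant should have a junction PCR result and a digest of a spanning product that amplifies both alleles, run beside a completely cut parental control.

1. Advance fully resistant, junction-positive plants first, because losing both sites probably indicates the strong early cutting behind heritable replacement.
2. Retain those with oversized junctions, since true targeting can leave extra DNA at an end-joined side.
3. Give half-cut plants only spare places, however correct their junctions look. They often carry recombined donor elsewhere or changes absent from the germline.
4. Self each selection and genotype about twelve offspring for replacement at the target. Evidence for this order is slight, and resistance can arise from end joining alone.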